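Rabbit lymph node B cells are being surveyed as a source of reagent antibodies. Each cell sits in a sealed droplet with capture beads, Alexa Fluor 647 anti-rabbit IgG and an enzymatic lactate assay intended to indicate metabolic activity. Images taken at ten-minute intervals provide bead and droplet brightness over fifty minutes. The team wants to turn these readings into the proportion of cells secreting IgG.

Begin with what produces the light. A sealed droplet holds a fixed amount of probe, N. If a fraction f(t) remains fluorescent, whole-droplet intensity is I(t) = kNf(t), where k is an optical constant. Secreted IgG merely moves probe onto the beads, so it should leave I roughly unchanged.

If dye is lost evenly, f multiplies both bead and droplet brightness and cancels in their ratio. If loss is uneven, or signal approaches background, the ratio is distorted. Either way, the ratio cannot establish that the dye survived.

Survival is in doubt because mouse B cells combined with a lactate kit can destroy this fluorescence, sometimes in half or more of occupied droplets. The evidence covers one dye and one kit, and rabbit cells may differ. Since the effect needs both cells and kit, the test must contain both.

1. Encapsulate the same live cells, including the most activated sample, with and without kit. Image both for the full assay, using empty neighbors to gauge photobleaching.
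2. Normalize to the first frame to eliminate kN. This gives loss (%) = 100 × (first I − lowest subsequent I) / first I.
3. Occupied, kit-free droplets define ordinary loss, so flag values above their median plus three standard deviations. Inspect these for tracking and stitching errors.
4. Test the reaction alone in cell-free droplets containing complete mix and added lactate.
5. If oxidation is responsible, a scavenger should restore the baseline flagged fraction. Use about 10 mM N-acetylcysteine as a 30-minute pretreatment and in the droplets, solely for diagnosis, because it may alter cells and lactate chemistry.
6. Report the flagged fraction q for each condition, recording those cells' IgG as unmeasurable.

The true secretor proportion is then p = (1 − q)u + qv, where u applies to unflagged cells and v to flagged cells. Scoring faders as zero assumes v = 0. Discarding them assumes v = u, although fading can select for cells releasing more lactate. Neither assumption is safe. Compare u and the unflagged secretion rates with the kit-free results to estimate the bias, and take p from the kit-free run whenever q is large.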